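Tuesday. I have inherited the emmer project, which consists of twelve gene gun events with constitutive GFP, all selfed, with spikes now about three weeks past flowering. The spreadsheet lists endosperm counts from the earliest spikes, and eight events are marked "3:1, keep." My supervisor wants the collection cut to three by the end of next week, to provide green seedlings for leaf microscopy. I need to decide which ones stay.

I should germinate embryos from every event and score them before discarding anything. The spreadsheet only tells me what the endosperm expresses. Bombarded wheat can have bright endosperm around an embryo that stays dark, constitutive promoter or not. The average shortfall is around a tenth, but my real worry is keeping one of the occasional events in which every seedling is dark. The "keep" labels cannot settle that, because something like a fifth of 3:1 events can be expected to segregate differently in embryos.

The spikes are in the right window, 20–25 days after anthesis. I'll take about 48 grains per event regardless of brightness, note each endosperm, and plate its embryo under the same number. After a few days I'll tally both positive, endosperm only, embryo only and neither. Then I'll rank events by the share of bright endosperms that gave bright seedlings.

PCR on the dark seedlings will show which are silent carriers and which never inherited GFP. My three keepers must have fluorescent leaves, and I'll look at their offspring too.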